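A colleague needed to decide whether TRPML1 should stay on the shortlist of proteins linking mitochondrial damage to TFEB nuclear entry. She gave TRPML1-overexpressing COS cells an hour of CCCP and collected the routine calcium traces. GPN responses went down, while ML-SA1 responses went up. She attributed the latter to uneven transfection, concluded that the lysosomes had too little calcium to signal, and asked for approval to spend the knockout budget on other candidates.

The usual approach treats store content as a measure of signalling capacity, which leaves out how readily the channel opens. Flux scales roughly with the product of channel abundance, open probability and driving force. Continued ROS production can raise TRPML1 opening enough to lower the store and still strengthen the agonist peak, overexpression notwithstanding. The traces she set aside therefore suggest a tonically active channel, and TRPML1 should remain on the shortlist.

Before committing the budget, she should split one transfection across sister coverslips and test each probe separately in Ca²⁺-free buffer with 1 mM EGTA, using nonsaturating ML-SA1. After removing baselines, she should compute CCCP-to-vehicle ratios. If GPN again falls below one while ML-SA1 exceeds one, the next step is whole-endolysosome recording. Sensitization predicts a larger basal current in these cells, mostly prevented by 5 mM N-acetylcysteine.

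That outcome would make the TRPML1 knockout a priority. It would not establish that the channel drives TFEB entry, which the knockout must test. If she tries an inhibitor first, oxidant-activated channels may require a higher dose, such as 50 μM ML-SI3.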